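A hasty reader dismisses two membrane proteins as partners when antibody capture of one recovers the other, but not the reverse. Real partners often behave like this, possibly because a tag is hidden or the complex breaks up.

Similar haste strikes a protein off a list of algal oil droplet components because it isn't enriched over control fractions. A major coat protein can look that way, perhaps because contaminants dilute its share. Both verdicts make a common trait compulsory.

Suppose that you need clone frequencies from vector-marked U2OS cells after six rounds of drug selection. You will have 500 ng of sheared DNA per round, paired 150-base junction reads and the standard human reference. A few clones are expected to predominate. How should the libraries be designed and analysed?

Accepting reads needs a rule, and rigid rules shed atypical positives. BLAT's customary 95% identity corresponds to reverse capture or enrichment. It can erase a dominant clone and inflate the rest, probably because that clone's reads all share a flank that differs from the reference.

1. Include a unique molecular identifier (UMI) in the linker.
2. Align with BWA-MEM, with no whole-read identity cutoff.
3. Require three exact genomic bases at the junction, 60 aligned bases, and high mapping quality in repeats.
4. Count distinct UMIs, since even corrected shear-length counts understate large clones.
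5. Check clones of known copy number for missing sites, then keep the settings for all rounds.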